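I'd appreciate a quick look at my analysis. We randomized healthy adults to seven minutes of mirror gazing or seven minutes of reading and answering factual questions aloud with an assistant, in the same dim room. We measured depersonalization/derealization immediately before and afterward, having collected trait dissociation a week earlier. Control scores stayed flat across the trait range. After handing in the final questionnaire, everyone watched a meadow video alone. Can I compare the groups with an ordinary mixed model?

Yes, you can. Nature videos cause trouble when they serve as the control, because passive viewing alone in dim light can itself increase detachment and narrow the difference between groups. Your video came after the last measurement, so it cannot have affected any score. Your controls were actively occupied, and their ratings held steady.

Go ahead and fit condition × time × trait dissociation with a random intercept for each participant. Report the difference in change between groups with its confidence interval. No adjustment for the video is needed.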